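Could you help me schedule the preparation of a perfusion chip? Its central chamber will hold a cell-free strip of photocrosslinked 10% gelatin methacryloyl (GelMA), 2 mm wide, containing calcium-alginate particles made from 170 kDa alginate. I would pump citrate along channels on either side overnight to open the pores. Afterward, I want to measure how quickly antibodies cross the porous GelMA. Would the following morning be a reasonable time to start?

Start only once you have seen the alginate leave the middle of the strip. Although free alginate gels dissolve within 20 minutes, 170 kDa alginate remains in 1 mm GelMA discs after two days in citrate. Findings are mixed across labs, and your chip is a different geometry. If it retains alginate too, your transport rates would describe a composite.

Prepare one chip with fluorescein-labeled particles and one without alginate. Make sure the first is clearly brighter, perfuse both as planned, and image midway between the channels at identical settings. If they match, keep your protocol.

Otherwise, try shortened alginate first. At about 16 kDa, it clears from those discs in 48 hours by fluorescence. Stir 20 mg/mL aqueous alginate, covered, at 80 °C for three days, dialyze against water through a 3.5 kDa membrane, and freeze-dry. Retest with 48 hours of 55 mM citrate in phosphate-buffered saline at 37 °C. If that fails, test a narrower strip or longer perfusion before changing templates.

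"What keeps it in there, and would a different explanation change your plan?"

The GelMA network probably holds back long chains, but heating might also alter particle size or strength. The plan holds either way, because you measure what remains. Switch if only the shortened alginate clears your chip.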